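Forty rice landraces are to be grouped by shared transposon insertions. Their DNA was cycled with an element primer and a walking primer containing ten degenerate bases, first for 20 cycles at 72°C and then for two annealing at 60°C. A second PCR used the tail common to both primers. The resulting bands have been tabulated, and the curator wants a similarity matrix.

The matrix reflects insertions only if bands are junctions, so consider how each product arises.

Copying T element ends for L linear cycles yields T × L strands. Each becomes amplifiable after one walker priming event, with probability p, giving T × L × p junctions. Each of N background site pairs needs two events, giving N × p². Therefore:

junctions / background ≈ (T × L) / (N × p).

Suppose T × L is 1,000 and N is 100,000. Counting sites alone predicts a hundredfold excess of background, yet junctions dominate when p is well below 1%. A small p is plausible because ten degenerate bases split the walker into about a million variants. Tail amplification roughly preserves the ratio, whereas additional permissive cycles erode it. Keep those to between one and three.

Because p is unmeasured, carry single-primer controls through reamplification and sequence some cloned bands. If only the primer pair gives bands, score them as insertions. Calculate similarity as shared bands divided by bands present in either landrace, remembering that some insertions may go undetected.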